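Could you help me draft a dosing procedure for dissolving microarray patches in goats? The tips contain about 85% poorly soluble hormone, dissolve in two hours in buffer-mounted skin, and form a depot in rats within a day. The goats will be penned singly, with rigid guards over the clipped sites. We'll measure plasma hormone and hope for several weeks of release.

Chewed patches are the obvious fear, but your guards and single pens take care of that.

I'm more interested in the fact that all your timings come from easy conditions. Carry those into a sluggish system and incomplete action passes for no action. Neurons in thick, cool slices seem resistant to a channel blocker when given only the exposure used for thin, warm ones, probably partly because it soaks in slowly. Your equivalent would be removing tips before they separate, then blaming the formulation.

In live minipigs, heavily loaded insoluble tips can need days, and removal after one can leave almost no depot. I can only suspect this of goats, so establish wear in the goats themselves. Try one, two and three days with the final dressing. Examine the tips, assay patches, dressings and wipes, and sample plasma before and after removal. Use the briefest tolerated wear with tips gone, residue at a plateau and hormone persisting.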